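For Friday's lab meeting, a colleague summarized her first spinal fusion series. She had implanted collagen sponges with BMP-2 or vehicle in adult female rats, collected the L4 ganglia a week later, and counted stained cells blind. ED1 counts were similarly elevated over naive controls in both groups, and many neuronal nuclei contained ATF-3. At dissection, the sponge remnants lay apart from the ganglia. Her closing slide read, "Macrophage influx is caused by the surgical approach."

Review: The counting is sound, but the slide overlooks the material that both groups shared. A visible gap does not exclude the sponge, since buffer-soaked collagen appears able to recruit macrophages at a short distance. The ATF-3 nuclei indicate neuronal injury without establishing why macrophages came. The approach alone can trigger as much ATF-3 with a lighter influx.

For now, the slide should read, "Both implants were followed by macrophage influx, with no detectable increase from BMP-2. The vehicle-soaked sponge probably contributes, but this series cannot disentangle it from surgery."

She should repeat the series with a third, identically operated group left without a sponge, sampling near days 1, 3 and 7. After measuring ED1 density in ganglion and nerve, she can take successive differences: sponge-free minus naive for surgery, vehicle minus sponge-free for the implant, and BMP-2 minus vehicle for the drug. ATF-3 needs the same calculation separately. Existing evidence is modest, so these differences are her best guide to this product. Any claim of harm should await pain and inflammatory gene data.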